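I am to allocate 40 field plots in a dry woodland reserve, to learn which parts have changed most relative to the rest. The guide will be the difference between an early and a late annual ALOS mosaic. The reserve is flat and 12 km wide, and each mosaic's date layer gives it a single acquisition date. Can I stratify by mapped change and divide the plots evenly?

Sampling from a difference between stitched images could send a crew chasing seams. Where paths from different days meet, one side can show false gain against the other. Moisture regression may leave that step in place, probably partly because the provider has adjusted the mosaics, which is why regional maps call for screening year pairs and downweighting outlying paths.

A seam, though, needs at least two path combinations within the area. This reserve has one early pass and one late pass throughout. There is no join to cross, and an offset shared by the whole reserve would not reorder its parts.

I will cut the change map into four strata as usual and place ten plots at random in each.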